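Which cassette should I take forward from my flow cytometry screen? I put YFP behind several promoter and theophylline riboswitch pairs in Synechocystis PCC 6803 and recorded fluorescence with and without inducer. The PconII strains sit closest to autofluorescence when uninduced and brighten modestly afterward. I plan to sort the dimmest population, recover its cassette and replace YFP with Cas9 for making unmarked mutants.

Sorting for dimness selects only half of what you need. Low background keeps transformants alive, but after induction Cas9 has to deal with roughly twenty chromosomes per cell. PconII cassettes reportedly fall short at that stage.

Subtract autofluorescence, then examine both the induced signal and the induced-to-uninduced ratio. Look for a strong promoter restrained by a tight switch. My choice would be Ptrc with its 5′ UTR, the constant region and riboswitch B, copied intact. Riboswitch C is dim yet leaky, and E* is brighter than B but leaks more.

Fluorescence only gives you a shortlist, and the editing evidence is thin. Put Cas9, your guide and your donor into each finalist. Require plentiful uninduced transformants relative to a control lacking Cas9 expression, followed by heavy killing on 0.25 mM theophylline. Genotype the survivors and choose the highest value of surviving fraction times edited fraction.

Include PnrsB driving LVA-tagged MazF as well, so that nickel can select plasmid-free mutants afterward.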